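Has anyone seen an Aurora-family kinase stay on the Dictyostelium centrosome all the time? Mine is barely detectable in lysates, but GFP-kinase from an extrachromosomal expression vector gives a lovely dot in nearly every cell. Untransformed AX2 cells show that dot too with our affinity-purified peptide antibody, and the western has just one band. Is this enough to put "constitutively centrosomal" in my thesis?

Dots like these can come about without permanent residence. Surplus kinase can populate the centrosome outside its usual window, and an antibody may recognize a resident coiled-coil protein that runs at the same size. Each would give a dot in nearly every cell, so one cannot vouch for the other. The real visit could last only minutes.

Knock mNeonGreen into the end of the native coding sequence, keep the native promoter, and check integration by genomic PCR. If you can barely see it, switch to tandem mNeonGreen with differently coded copies. Do not boost expression.

Add red tubulin and record spinning-disk stacks of random fields every 15 seconds in low-fluorescence medium with 2 mg/mL ascorbic acid. Time the dot's arrival and loss against microtubule breakdown, anaphase and cytokinesis.

Trust that line if growth, development and mitotic length match AX2, but describe blank stages as "not detectable." Evidence for the cross-reaction explanation is thin, so stain depleted cells if you can. Until you have movies, your thesis should leave native timing open.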